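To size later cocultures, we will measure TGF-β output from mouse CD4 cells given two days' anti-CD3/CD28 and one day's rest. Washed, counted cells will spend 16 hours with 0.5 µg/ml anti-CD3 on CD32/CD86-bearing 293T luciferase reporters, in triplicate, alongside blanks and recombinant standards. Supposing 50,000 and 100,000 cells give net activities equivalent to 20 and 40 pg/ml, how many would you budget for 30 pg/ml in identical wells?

CD32 holds anti-CD3 on the reporter cells and CD86 supplies costimulation, so the T cells are restimulated beside the cells that detect their active TGF-β. Restimulation can kill some T cells, but material leaking from them would be largely latent. Any active contribution is also already included in the calibration and should recur in identical wells, so it would not alter the number needed.

Both measurements give 0.4 pg/ml per 1,000 cells, and 30 pg/ml lies midway between them. Budget about 75,000 cells per well, or 225,000 per triplicate plus a pipetting allowance, keeping the same preparation, volume and 16-hour incubation.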